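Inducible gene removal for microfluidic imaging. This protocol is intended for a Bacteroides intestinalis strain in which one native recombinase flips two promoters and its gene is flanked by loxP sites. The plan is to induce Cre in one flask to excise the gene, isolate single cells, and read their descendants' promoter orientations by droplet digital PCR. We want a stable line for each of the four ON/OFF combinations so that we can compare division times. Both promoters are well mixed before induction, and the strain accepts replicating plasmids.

A cell that has lost its promoter-flipping recombinase hands the same orientations to all its descendants, so a large number of isolates need not contain many states. In Bacteroides fragilis YCH46, deleting the recombinase BF2766 can return one combination out of four, even though one promoter starts nearly balanced. It remains open whether Cre excision in B. intestinalis gives such a narrow result. If it does, one flask will not supply the panel.

1. Carry out excision in several independently established lineages, and type a few confirmed mutants from each. This reveals the available variety before you spend time on imaging.
2. Keep the mutants if all four combinations appear. If lineages are internally uniform but differ, add lineages, because common combinations may need no other treatment.
3. If all match or a rare combination is missing, try supplying the native recombinase gene to one mutant on a replicating, nonintegrating plasmid, under selection. Restoring the gene and then losing the plasmid yields all four in YCH46. Leave out the loxP sites so that Cre cannot remove this copy.
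4. Check by PCR for both orientations of each promoter, since new states require renewed flipping. If one is absent, try more passages first.
5. Passage several independent cultures without antibiotic, plate, and identify sensitive colonies. Separate cultures guard against collecting only the descendants of one plasmid-free cell.
6. Type about 30 clones. For a missing combination, multiply its two orientation frequencies, measured by quantitative PCR in those cultures, to get a rough frequency p. Finding it with 95% probability takes ln(0.05)/ln(1 − p) independent clones, so plan on about 30 at 10% or 600 at 0.5%.
7. Restreak and confirm that the plasmid and recombinase gene are absent and the orientations persist through passage. Otherwise, a line could switch during imaging.
8. If the plasmid will not leave or a combination never emerges, try allelic exchange to install it directly.
9. Measure both loci's transcripts in every line, because orientation alone does not give expression level. Then load the four verified lines into the device.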